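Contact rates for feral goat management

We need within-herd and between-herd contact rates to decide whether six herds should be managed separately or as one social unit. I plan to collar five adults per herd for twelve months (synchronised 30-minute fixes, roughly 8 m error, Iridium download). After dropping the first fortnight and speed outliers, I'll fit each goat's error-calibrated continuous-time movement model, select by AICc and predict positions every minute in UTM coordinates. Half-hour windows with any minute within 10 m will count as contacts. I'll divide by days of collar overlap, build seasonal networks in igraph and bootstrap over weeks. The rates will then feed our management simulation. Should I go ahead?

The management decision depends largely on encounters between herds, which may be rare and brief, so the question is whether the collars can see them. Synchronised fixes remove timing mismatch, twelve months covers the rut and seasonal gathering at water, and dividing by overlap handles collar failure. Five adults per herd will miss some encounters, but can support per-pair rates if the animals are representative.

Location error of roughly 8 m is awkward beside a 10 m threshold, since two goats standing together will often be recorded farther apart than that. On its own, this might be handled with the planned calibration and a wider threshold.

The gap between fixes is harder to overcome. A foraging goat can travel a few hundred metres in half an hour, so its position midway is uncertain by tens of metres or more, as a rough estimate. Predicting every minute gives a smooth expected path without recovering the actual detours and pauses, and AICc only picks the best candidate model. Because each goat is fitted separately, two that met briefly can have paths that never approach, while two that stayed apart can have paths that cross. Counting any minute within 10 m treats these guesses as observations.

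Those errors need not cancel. Is there anything observed against which the predictions could be checked? The synchronised fixes give a contact rate of their own. One would expect the interpolated rate to exceed it, since any of thirty minutes can qualify. That is not guaranteed, because fitted tracks can sit several metres off the fixes, nothing holds companions together, and successive predictions tend to repeat the same offset.

Whether such losses matter cannot be worked out from the design. What has been found experimentally is that they can outweigh the gains among group mates, so that their rates drop while rarely meeting pairs gain links. The evidence is limited and the cause has not been isolated. For these goats, the risk is a weakened contrast between within-herd and between-herd contact, which could wrongly favour managing them as one unit.

Deploy as planned, but calculate raw-fix rates at 10 m and compare them with the half-hour window rates for every pair, especially herd mates. If interpolation removes observed contacts, keep those contacts in the rates used for the simulation.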